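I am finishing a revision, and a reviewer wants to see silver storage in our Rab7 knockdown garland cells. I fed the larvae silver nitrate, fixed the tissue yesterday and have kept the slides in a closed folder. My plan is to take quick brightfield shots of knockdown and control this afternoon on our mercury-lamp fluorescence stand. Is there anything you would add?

Quick shots could make your controls look nearly as empty as the knockdown, because silver granules kept in the dark may be only yellowish. Brown them first with UV, which changes their colour permanently. Once the lamp is warm, locate each cluster in brightfield, give it a timed 10 seconds through the DAPI cube, and then take the brightfield picture. Use identical illumination and camera settings for both genotypes, even where you see nothing. Ten seconds is not an established optimum, so check beforehand that a spare control has stopped darkening by then.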